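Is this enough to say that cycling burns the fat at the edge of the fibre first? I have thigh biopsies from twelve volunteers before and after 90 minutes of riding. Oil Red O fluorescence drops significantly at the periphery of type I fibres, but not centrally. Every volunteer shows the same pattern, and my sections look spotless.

Not yet. Oil Red O can produce that picture even when the centre loses a similar proportion. Its background may hide droplets, and it may label membrane lipids near the edge. Twelve agreeing volunteers cannot rule out an error common to all their slides.

Put spare paired sections through BODIPY 493/503, measure 100 × stained area / region area in both zones, and test the region-by-time interaction. Evidence on these dyes is sparse, so electron microscopy would strengthen the answer. If neither is possible, report reduced peripheral staining and state that central depletion may have been missed.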